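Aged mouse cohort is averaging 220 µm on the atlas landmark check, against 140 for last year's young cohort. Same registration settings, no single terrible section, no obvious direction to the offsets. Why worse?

Most likely the aged brains simply match the young adult atlas less well. Larger ventricles and local shape changes give modest errors in many directions, which settings chosen for young brains may not absorb. I'd check these in order:

- For anatomical mismatch, plot error by landmark. If it's greatest near the ventricles, hippocampus and callosum, allow a finer or less constrained nonlinear warp, or correct those areas manually. Plot the offsets as vectors too, since expansion cancels out in an average.
- Lipofuscin or altered staining may be weakening the image match. Compare the registration channel between cohorts, and try background subtraction or a cleaner channel.
- Both scores include marking error, which can exceed the registration's. The marking may have drifted, or be harder in old tissue. Have one person mark three brains from each cohort twice, shuffled and blind. If the young ones now score near 220, the check itself has changed. Repeats miss consistent mistakes, so if the overlays look good, also have them blindly mark atlas slices warped with known transforms. If they miss the true positions by around 200 µm, the check probably can't resolve this gap.

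Also rerun one young brain to exclude a software or atlas change, and check AP position and cutting angle, since a wrong plane affects every section.

Judge improvements on landmarks you didn't fit to. If 220 µm persists, it's usually workable for large regions, but report it by cohort as combined marking and registration error, and outline small nuclei directly, so that poorer registration doesn't masquerade as an age effect.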